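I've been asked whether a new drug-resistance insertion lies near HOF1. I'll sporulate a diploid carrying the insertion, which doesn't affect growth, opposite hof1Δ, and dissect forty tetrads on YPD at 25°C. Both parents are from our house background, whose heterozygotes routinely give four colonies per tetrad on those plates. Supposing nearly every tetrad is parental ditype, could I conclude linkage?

I'll be relying on a cool incubator to keep a fragile mutant alive, and a temperature that is permissive on one medium needn't be on another. In W303, for unknown reasons, hof1Δ spores die on YPD at 25°C, though most grow on synthetic glucose medium. That would leave me with half-empty tetrads.

For that to trouble me, though, our strain would have to recover badly on rich plates. It gives four colonies per tetrad on this very medium at this temperature, and the insertion adds no growth defect. Synthetic plates would have nothing to rescue.

So I'll dissect on YPD at 25°C, score both markers and classify the tetrads. A large excess of parental over nonparental ditypes, with few tetratypes, would mean that the insertion is closely linked to HOF1.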